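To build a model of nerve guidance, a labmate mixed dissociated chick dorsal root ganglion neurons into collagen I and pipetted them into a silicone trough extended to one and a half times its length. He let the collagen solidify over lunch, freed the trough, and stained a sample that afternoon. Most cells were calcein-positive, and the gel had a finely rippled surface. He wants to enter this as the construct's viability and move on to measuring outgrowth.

Neurons compressed within set collagen can stain as live after two hours and still be mostly dead by day 3. His afternoon count therefore cannot establish survival, and the ripples suggest that a finished fibril network has buckled.

He should make new constructs and free the trough as the first short fibrils form, roughly five minutes after loading ice-cold, neutralized collagen at room temperature. At that stage fibrils can apparently turn in the liquid, and the same strain can align them without the delayed cell loss. He should fix the exact hold with labelled collagen, taking the earliest time that aligns well. The gel then sets for 30 minutes at 37 °C before feeding. Merely reducing the stretch is no dependable remedy, because the safety of late release at smaller strains is unknown.

Delayed death is known only qualitatively, from embryonic hippocampal neurons, and chick sensory neurons may differ. He should report viability from day 3 or later, with live/dead and metabolic readings set against unstretched constructs.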